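Replicates are silent about any choice that they all have in common. That is what I take from my reading on vesicle fusion. Two vesicle populations receive different fluorescent probes, and mixing gives a repeatable signal. Exchange the probes, and its strength can change greatly, possibly because dyes transfer without fusion. Only running both arrangements exposes the dependence.

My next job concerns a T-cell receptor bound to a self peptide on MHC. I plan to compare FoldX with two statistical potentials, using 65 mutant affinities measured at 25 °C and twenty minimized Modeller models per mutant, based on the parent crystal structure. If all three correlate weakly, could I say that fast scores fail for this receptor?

Three failures would feel like independent confirmation, but they would all draw on one preparation of the inputs, and a defect there can reach every readout. My builder is the equivalent of the probe arrangement, and my models are the replicate tubes. I could end up underestimating all three scores and paying for simulations I don't need.

One difference matters. Disagreeing fusion assays leave the true answer unknown, whereas I have measured affinities, so I can pick a winner.

All I could say from the present plan is that these scores fail on these models, because the builder is being examined too. In antibody work, FoldX can do roughly twice as well with Rosetta as with Modeller. That is slender grounds for a receptor, but enough to check. I'll add twenty Rosetta models for each mutant and the parent, with matching template and minimization, compare all six combinations by resampling mutants, and verify the leader on mutants kept out of the selection.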